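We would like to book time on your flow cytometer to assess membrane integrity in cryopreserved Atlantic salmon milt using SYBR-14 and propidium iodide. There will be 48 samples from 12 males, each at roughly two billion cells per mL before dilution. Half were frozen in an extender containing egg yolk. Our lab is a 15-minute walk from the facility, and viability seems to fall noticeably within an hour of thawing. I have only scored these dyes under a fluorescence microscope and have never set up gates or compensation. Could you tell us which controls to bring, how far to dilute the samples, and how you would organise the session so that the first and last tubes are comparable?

I'd bring the straws in a dry shipper and thaw them here on a staggered schedule, so every tube is read at the same time after thawing. Book a one-hour pilot, when we can set gates and compensation together, then about four hours for the samples.

1. Bring spare straws for unstained cells, SYBR-14 alone and killed cells with PI alone. Kill cells by repeated freezing and thawing without cryoprotectant. A 50:50 mix of killed and untreated cells with both dyes will check the gates.
2. Include each extender without sperm, both stained and unstained, and unstained sperm in each. Yolk particles can overlap sperm on scatter, so we'll exclude events negative for both dyes.
3. Dilute to about one to two million cells per mL in cold, non-activating salmonid buffer. That is roughly 1:1,000 to 1:2,000 from neat milt, in two steps, and less if already extended.
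4. Start with 100 nM SYBR-14 for ten minutes, adding 12 µM PI for the last five, in the dark at a constant cool temperature. We'll collect 10,000 sperm events per tube.
5. Thaw one straw every three to four minutes and read each at 15 minutes. Keep each male's samples together, randomising extender order, and run a freshly thawed reference straw from one batch at the start, middle and end.

Bring a colleague to handle thawing and timing if you can.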